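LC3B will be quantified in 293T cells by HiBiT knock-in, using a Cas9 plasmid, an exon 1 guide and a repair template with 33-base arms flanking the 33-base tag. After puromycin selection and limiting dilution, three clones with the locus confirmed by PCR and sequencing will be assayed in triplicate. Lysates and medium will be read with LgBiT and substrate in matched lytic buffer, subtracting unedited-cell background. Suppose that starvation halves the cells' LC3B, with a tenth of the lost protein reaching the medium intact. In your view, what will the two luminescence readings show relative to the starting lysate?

Luminescence tracks the amount of tagged protein, so the lysate should fall by half, and a tenth of that loss should appear in the medium.

HiBiT inserted into other genes could distort those proportions, but it would have to land in frame in an expressed gene and yield enough protein to rival LC3B. Sequencing the intended locus does not exclude this, yet such events are rare, and one affected clone would probably disagree with the other two.

The straightforward prediction holds. After background subtraction and correction for sample volumes, the lysate should read about 50% of its starting value and the medium about 5%, with the missing 45% reflecting degradation.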